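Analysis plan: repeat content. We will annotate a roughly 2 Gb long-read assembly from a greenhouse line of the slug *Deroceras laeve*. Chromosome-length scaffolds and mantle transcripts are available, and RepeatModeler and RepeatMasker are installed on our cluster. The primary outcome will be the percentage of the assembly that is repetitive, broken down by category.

The primary outcome will include a standalone Tandem Repeats Finder (TRF) search. In this species' long-read assembly, RepeatModeler and RepeatMasker return a believable total with hardly any satellites while leaving most tandem sequence undetected. TRF contributes more than a quarter of the assembly length, so omitting it would seriously understate repeat content.

After the normal library construction and RepeatMasker run, we will convert interspersed repeats to Ns in a working copy and search that copy with TRF. All settings, including maximum period, will be documented. Permissive or overlapping calls may account for some of the gain, so we will state our counting rules and merge overlapping hits.

Repeat content will equal the length of the union of TRF and RepeatMasker intervals divided by assembly length. We will compare it with RepeatMasker coverage alone, counting simple and low-complexity hits in that baseline. The difference will appear as a separate category, and the combined percentage will be our headline figure.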